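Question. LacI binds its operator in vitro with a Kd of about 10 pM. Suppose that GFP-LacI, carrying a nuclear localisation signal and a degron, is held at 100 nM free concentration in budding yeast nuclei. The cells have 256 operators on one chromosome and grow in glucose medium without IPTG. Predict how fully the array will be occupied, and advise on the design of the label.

Model answer. One might worry that so many operators would soak up the protein, but the stated concentration is already the free one.

The tempting calculation borrows a constant from a setting in which proteins last indefinitely, and applies it where they are quickly destroyed. If bound molecules are degraded too, their departure rate becomes koff + kdeg, the sum of dissociation and degradation. A very small koff then offers little protection.

Simple equilibrium predicts 99.99% occupancy. In fact, expect a mostly empty array and a barely visible spot, which could be misread as operator loss. This cannot be calculated from the figures given. It is a known property of such a fusion, probably due in part to turnover, with a possible direct effect of the degron. Even stable LacI binds more weakly in cells than in vitro.

Free concentration alone therefore does not fix occupancy: at the same 100 nM, stable protein can give spots about fifteen times brighter. The label should be rebuilt without the degron and driven by a weak promoter. Its occupancy should then be measured by plotting spot intensity against nuclear background across expression levels, and the lowest level near saturation chosen.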